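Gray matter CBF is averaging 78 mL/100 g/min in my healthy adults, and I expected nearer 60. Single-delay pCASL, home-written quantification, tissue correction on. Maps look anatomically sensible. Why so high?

Most likely nothing is wrong. If by tissue correction you mean partial volume correction, 78 is plausible for healthy adults, especially younger ones. The familiar figure of 60 is typical of uncorrected measurements, in which gray matter is diluted by white matter and CSF. A voxel with 70% gray matter at 78, 20% white matter at 25 and 10% CSF reads about 60.

The quickest test is to rerun a few subjects with the correction off, using the same mask thresholded at about 70% gray matter. If you get roughly 50 to 65, that explains it. If it stays near 70 or above, check these in order:

1. M0 may be too low. A 2 s TR without recovery correction inflates CBF by nearly 30% at 3 T, so divide M0 by 1 - exp(-TR/T1), using a gray matter T1 of about 1.3 s. Also confirm that M0 has no background suppression and shares the ASL images' gain and scaling.

2. A constant or timing may be off. The usual 3 T values are 1.65 s for blood T1, 0.85 for labeling efficiency and 0.9 mL/g for the partition coefficient. Check that the equation has its factor of 2 in the denominator, that the delay is counted from the end of labeling, and that any background suppression loss is applied only once.

3. Label may still be in the arteries. Look for bright spots around the Sylvian fissures, particularly if your delay is under 1.8 s. Mask them for now and use 1.8 to 2 s in future.

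If only the corrected value looks extreme, check whether you are dividing by gray matter fraction alone, which credits white matter flow to gray and exaggerates edge voxels. Local regression with a 5 by 5 kernel is safer. Include CSF fraction alongside gray and white, since some labeled water reaches CSF and is otherwise credited to gray matter, though this would explain only a small part of your gap.

For an independent check, run one subject through FSL's oxford_asl with matched constants and calibration. When you publish, report both corrected and uncorrected values.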